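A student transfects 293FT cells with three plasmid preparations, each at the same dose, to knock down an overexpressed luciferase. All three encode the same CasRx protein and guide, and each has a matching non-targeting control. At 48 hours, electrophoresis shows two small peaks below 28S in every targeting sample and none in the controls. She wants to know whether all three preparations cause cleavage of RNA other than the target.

Start from how a fragment arises. Target binding activates the enzyme, which then cuts accessible RNAs. Roughly, fragment signal = collateral activity × preference for rRNA.

Across orthologs, the second factor may differ, so a damaging enzyme can look clean. Such comparisons need guide-dependent loss of an untargeted reporter instead.

Here, every preparation encodes CasRx, so the preference is shared, and this enzyme does cut rRNA. The usual reading therefore holds. She should overlay each trace on its control and score the guide-dependent peaks as collateral cleavage. All three preparations cause it.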